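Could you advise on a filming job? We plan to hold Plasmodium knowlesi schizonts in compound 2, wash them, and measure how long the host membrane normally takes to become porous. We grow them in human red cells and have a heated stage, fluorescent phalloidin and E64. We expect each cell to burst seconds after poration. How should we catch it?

Such a brief event invites you to block whatever comes next, but then every cell you time is a treated cell. Aids to observation can change living processes without any obvious harm. Sensitive calcium indicators, strongly expressed in mouse dentate neurons, make the very cells they report on more excitable.

Your tempting aid is E64, which prevents bursting. In P. falciparum it can also delay vacuole rupture and poration, roughly doubling their time from washout and blurring differences between lines. Nobody knows why, and labs' results are mixed, so in your species it is a suspicion. If it holds, your "normal" time would be too long.

Wash into 37°C medium with phalloidin and no E64, count from washout, and begin filming within about four minutes. Run a 30-minute pilot, extending it if cells are still bursting, and set your window from that. Use fast frames, and where poration escapes you, report bursting time as its upper bound. Keep E64 in a separate arm, and compare vacuole rupture times to check for a delay.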